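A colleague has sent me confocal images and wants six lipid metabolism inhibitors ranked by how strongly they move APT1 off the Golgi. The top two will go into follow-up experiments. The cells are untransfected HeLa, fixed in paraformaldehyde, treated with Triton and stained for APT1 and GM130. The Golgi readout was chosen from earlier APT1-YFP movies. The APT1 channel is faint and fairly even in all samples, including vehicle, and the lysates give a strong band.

These pixel values come from antibody bound to accessible epitopes, plus background. After Triton, endogenous APT1 can remain undetectable, so I could be ranking background. The Golgi readout is also doubtful, because that location appears to be driven by the fluorescent tag, while native APT1 is mainly mitochondrial.

The ranking must therefore wait for a validated stain. I will request fixed, quenched coverslips of control and APT1-depleted cells. Half will get 0.1% Triton for 5 minutes. The rest will instead undergo antigen retrieval, spending 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, and then 5 minutes immersed at 95°C. After cooling and at least three PBS washes, we will block overnight in 0.5% BSA and stain, including TOM20 and GM130.

Retrieval has not worked uniformly between labs, so loss of signal on depletion will decide our protocol. If that signal follows TOM20 and the organelles look intact, we will repeat the inhibitor treatments and score changes in mitochondrial APT1 before choosing any compounds.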